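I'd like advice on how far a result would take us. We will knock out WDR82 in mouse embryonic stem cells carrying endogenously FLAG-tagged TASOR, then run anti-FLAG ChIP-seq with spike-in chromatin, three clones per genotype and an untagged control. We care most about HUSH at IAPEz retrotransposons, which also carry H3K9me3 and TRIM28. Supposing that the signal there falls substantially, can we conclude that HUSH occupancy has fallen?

Most people would ask about stray antibody binding at repeats, but your untagged control will measure that background. What catches my eye is that a single protein represents an assembly, at sites where another assembly also sits. That goes wrong when the protein belongs to both, since the signal then adds their contributions together.

It happens with MPP8, the convenient HUSH subunit, which also associates with TRIM28 complexes. After WDR82 loss, it rises at IAPEz although HUSH declines, so MPP8 data need sorting by TRIM28 occupancy and comparing with TASOR.

That error requires a subunit shared with the neighbour, however, and you are pulling down TASOR, which defines HUSH, in both genotypes. Calculate log2(knockout/control) from the normalised signal as planned. A consistent fall means less HUSH at IAPEz, and you can say so.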